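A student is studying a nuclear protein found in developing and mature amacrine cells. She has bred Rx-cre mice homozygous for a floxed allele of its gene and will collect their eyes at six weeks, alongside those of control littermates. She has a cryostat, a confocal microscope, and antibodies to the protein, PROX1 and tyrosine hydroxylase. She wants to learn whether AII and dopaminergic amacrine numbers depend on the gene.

**1. Which section plane should she choose, and why?**

She should cut nasotemporally. Rx-cre recombination can be complete in nasal retina yet mosaic in other regions, and the customary dorsoventral plane passes through the mosaic parts. When a gene acts cell-autonomously, the measured fractional loss is approximately the real loss multiplied by the recombined fraction. Cells with intact alleles can thus make an indispensable gene seem partly optional.

Support for the nasal bias is limited to one colony, so she must verify it. A different pattern should redirect her sampling, and uniform deletion would allow any consistently matched plane.

**2. How should she collect and count the tissue?**

Before enucleation, she marks the dorsal pole and records whether the eye is left or right. She first stains some oriented wholemounts for the nuclear protein, adding a Cre reporter if available, and defines regions by deletion without regard to cell loss.

She then sections one eye per mouse, retaining sections through or close to the optic nerve head. Her primary result compares fully deleted nasal retina with controls at the same location and eccentricity. Temporal fields are reported separately.

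The second eye becomes a wholemount. For AII cells, recognized as bright PROX1 nuclei beside the inner plexiform layer, she counts one central and one peripheral field of about 0.045 mm² per quadrant and multiplies mean density by retinal area. Dopaminergic cells are too sparse for this, so she counts them all. She retains quadrant values and confirms any deficit with an independent marker.

**3. How should she interpret cells that remain?**

She co-stains them for the nuclear protein, after checking that the same type expresses it in adult controls. Stained cells escaped recombination, and unstained cells have persisted without it. A type that never expresses the protein could decline indirectly, even outside deleted patches, so she assesses such losses in all four quadrants.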